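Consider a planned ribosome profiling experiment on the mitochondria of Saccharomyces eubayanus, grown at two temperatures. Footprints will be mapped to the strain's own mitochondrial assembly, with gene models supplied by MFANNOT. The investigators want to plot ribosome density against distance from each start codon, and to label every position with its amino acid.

An MFANNOT gene model depends on the chosen code twice, once for its boundaries and once for its amino acids. Each use can be judged separately.

For amino acids, Saccharomyces requires table 3, in which CUN is threonine and AUA is methionine. Table 4 would label them leucine and isoleucine.

For boundaries, table 3 can produce false AUA starts, in all likelihood a side effect of that methionine assignment. A footprint's plotted position is its position along the transcript minus that of the annotated start. Any error in the start therefore shifts the gene's entire profile.

It follows that starts need an outside standard, which curated homologs provide. Annotate the assembly and the curated S. cerevisiae reference under each table, and compare the untouched core gene starts with those homologs. Look for AUA calls, displaced in either direction, that give way to the conserved AUG under table 4.

If they appear, try table 4 boundaries first, mend any remaining truncations or extensions, and label the codons through a separate table 3 translation.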